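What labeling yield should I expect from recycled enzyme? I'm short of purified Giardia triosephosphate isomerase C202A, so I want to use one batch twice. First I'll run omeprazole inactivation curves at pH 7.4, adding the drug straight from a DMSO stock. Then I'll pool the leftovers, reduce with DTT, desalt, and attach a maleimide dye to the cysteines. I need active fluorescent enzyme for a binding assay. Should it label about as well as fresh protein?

Expect fewer available cysteines and an enzyme that is still inactivated. Your recycling step assumes that DTT strips off the drug, as it does with gastric disulfides. When unacidified omeprazole modifies this enzyme at neutral pH, DTT prevents further inactivation but doesn't free the blocked thiols or revive activity. Desalting removes only unbound drug. Any dye you attach would go onto the remaining thiols, so fluorescence wouldn't show that you had regenerated the protein.

You can see how much is lost with a small sample. Measure activity and thiols before and after 15 minutes with 5 mM DTT, beside enzyme that has had the same handling without drug. For the thiols, spin down aggregates, desalt, and use 1 mM Ellman's reagent in 5% SDS. Only values that climb toward the control indicate regeneration. Steady values mean you still have modified protein, and binding data from it can't be taken to describe the native enzyme.

Split the batch before you start, and label a portion that has never met omeprazole.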